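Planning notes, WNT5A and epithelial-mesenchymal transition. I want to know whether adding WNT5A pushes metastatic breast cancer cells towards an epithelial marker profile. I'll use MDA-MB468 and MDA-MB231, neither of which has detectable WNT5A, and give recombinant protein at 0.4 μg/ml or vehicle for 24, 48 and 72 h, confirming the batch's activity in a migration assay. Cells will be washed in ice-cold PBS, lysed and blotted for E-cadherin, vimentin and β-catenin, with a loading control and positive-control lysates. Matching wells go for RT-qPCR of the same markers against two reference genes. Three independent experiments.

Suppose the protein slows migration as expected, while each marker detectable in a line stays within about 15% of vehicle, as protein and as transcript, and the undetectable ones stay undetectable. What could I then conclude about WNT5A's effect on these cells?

Let's put the two observations side by side: migration slows, so the protein is active and the cells respond, while the markers stay flat in assays with working positive controls.

Could 72 hours be too short? A full, stable change of state can take longer, particularly where E-cadherin is epigenetically silenced, as in MDA-MB231, and vimentin protein turns over slowly. But we also have transcripts at three time points, and a programme getting under way would usually move those within a few days. More importantly, migration has already slowed. A marker change appearing weeks later could not explain that earlier effect, so duration limits our claim without undermining it.

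Next, do we have room to see a shift? MDA-MB468 is already fairly epithelial, with E-cadherin and little vimentin, so it is the weaker test. MDA-MB231 has abundant vimentin and essentially no E-cadherin, giving us a clear opportunity to see one fall or the other appear. We should also remember that total protein cannot show E-cadherin or β-catenin moving to junctions. That remains possible, but it is a separate question from expression.

So we can conclude that WNT5A at 0.4 μg/ml slows migration without appreciably shifting these markers towards an epithelial profile in either line over 72 hours. The slowing is most likely independent of a classical reversal of epithelial-mesenchymal transition, with altered adhesion or cytoskeletal signalling as candidates. We would make no claim about chronic exposure or protein localisation.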